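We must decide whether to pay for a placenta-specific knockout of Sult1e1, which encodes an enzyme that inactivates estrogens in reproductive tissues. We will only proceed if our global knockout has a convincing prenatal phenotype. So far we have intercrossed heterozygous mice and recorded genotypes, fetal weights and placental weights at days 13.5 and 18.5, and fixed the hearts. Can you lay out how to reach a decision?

Every fetus in an intercross has a mutant mother, and nearly all have mutant neighbors. If the gene governs hormone exposure during pregnancy, even wild types may be delayed or malformed. Comparing siblings subtracts that effect away, so you could abandon a line with a real phenotype.

1. Most importantly, breed wild-type × wild-type pairs at the same time as new intercrosses, for both collection days. Take breeders from the same colony and match age and parity. Choose litter numbers from the between-litter variance in your existing weights.

2. Keep four groups: nulls, heterozygotes, intercross wild types, and wild types from wild-type parents.

3. At each age, model cross, genotype, sex and litter size, with a random litter effect. Dams are the replicates between crosses. Do not merge ages, because effects can reverse.

4. Estimate null minus intercross wild type for the fetal genotype effect, and intercross wild type minus separately bred wild type for the shared effect. Add them for the total departure from normal.

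5. Score hearts blind in all groups and plot defects against fetal weight. An open septum is expected at day 13.5, and closure may simply run late in small fetuses, so judge persistence at day 18.5.

6. Compare the wild-type groups. If they agree within a narrow confidence interval, siblings are adequate controls for that outcome. If they differ, review mating times and litter sizes, then report both baselines.

7. Trace any shared effect with reciprocal heterozygote × wild-type crosses or embryo transfer. The two basic crosses cannot distinguish mother, father and neighbors.

Base your decision on the total departure and its source. If the effect follows the mother's genotype, deleting the gene only in the placenta could miss it. The evidence for shared effects rests on Dio3 in one strain, so your line may or may not show one.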